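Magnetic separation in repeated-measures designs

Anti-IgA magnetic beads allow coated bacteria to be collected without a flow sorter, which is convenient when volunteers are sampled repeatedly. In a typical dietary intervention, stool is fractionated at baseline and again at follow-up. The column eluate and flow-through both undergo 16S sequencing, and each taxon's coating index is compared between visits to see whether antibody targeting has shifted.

An apparent shift may arise because the balance of reads between eluate and flow-through changed. Neither rarefaction nor using volunteers as their own controls reliably removes this influence. For every visit, take rel_depth = log2(eluate reads / flow-through reads) before subsampling. Fit index ~ visit + rel_depth + batch with a random intercept per volunteer. As the artifact is little studied, test the rel_depth coefficient and present the visit effect both adjusted and unadjusted. If the visits share almost no range of ratios, resequence to comparable depths before crediting the diet.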